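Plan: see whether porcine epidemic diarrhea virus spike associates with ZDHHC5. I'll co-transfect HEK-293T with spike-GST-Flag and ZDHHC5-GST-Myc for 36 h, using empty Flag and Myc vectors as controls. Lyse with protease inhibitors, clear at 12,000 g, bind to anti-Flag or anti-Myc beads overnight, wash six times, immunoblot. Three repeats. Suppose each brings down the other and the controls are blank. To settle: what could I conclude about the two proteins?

Reciprocal co-precipitation shows that two constructs share a complex, so the question is which parts hold them together. Both constructs carry GST, which forms a stable dimer. As the names are written, GST sits on the cytoplasmic tail of spike and on the cytoplasmic C-terminus of ZDHHC5, so the two tags can meet in the same compartment. Mixed GST dimers could survive six washes and would be recovered with either antibody. Trimeric spike would also present several GST units, strengthening capture. This could produce the entire result, and empty Flag and Myc vectors would stay blank because they supply no GST partner.

Overexpression could also encourage contacts that are rare at natural levels, while Flag and Myc themselves are unlikely to bridge anything. That is the usual limit on physiological interpretation, and it is secondary here to having a known dimerisation domain on both proteins.

The supposed result would therefore show only that the two GST fusions co-precipitate, and would not establish that spike associates with ZDHHC5. The experiment should be repeated with spike-Flag and ZDHHC5-Myc, removing GST from at least one partner and including an unrelated membrane protein as a control. Pairing each existing fusion with an oppositely tagged, unrelated GST membrane fusion would test the artefact. Co-precipitation that persists without shared GST would support association, though not necessarily direct binding or palmitoylation.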